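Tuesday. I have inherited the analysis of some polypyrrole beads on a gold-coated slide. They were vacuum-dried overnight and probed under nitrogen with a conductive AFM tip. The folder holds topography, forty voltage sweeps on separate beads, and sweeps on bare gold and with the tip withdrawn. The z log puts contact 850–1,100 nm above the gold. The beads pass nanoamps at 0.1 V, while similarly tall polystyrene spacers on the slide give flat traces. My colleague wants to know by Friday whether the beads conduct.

My normal move is to fit the slope and credit it to whatever is under the tip. The weakness of that reasoning is that a tip close to a conductive substrate can pass leakage current even over an insulator. This can happen up to around 20 nm, well past tunnelling range, and neither drying nor repeatability excludes it. Labs disagree about the reach, with some seeing only a few nanometres. For particles that low, I would have to check our own instrument by finding the height at which insulating and conducting references part company.

Here, though, the lowest contact is at 850 nm, over forty times that rough upper limit. The figure comes from the z log, so it is the real gap and not a nominal diameter. The flat traces on the spacers also give me no reason to suspect a conducting film of water or dirt. The ordinary reading is sound, and I do not need a height calibration series.

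These are my steps.

1. I will match each sweep to the topography, confirming that it was taken on one intact bead.
2. I will fit the withdrawn-tip sweeps and use the scatter of their slopes as the noise level.
3. I will fit the bare-gold sweeps to find the largest conductance we can measure. Any bead reaching that value gets reported as a lower bound.
4. For each bead, I will fit I = GV + b over the same linear region near zero bias, with b absorbing the amplifier offset.
5. I will report how many slopes clearly exceed the noise, along with their median, their spread and the contact heights.

Provided the fits bear out the raw currents, I will tell my colleague that the beads conduct. I will keep the claim qualitative, since G includes both contacts and gives neither an absolute conductivity nor the identity of the carriers.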